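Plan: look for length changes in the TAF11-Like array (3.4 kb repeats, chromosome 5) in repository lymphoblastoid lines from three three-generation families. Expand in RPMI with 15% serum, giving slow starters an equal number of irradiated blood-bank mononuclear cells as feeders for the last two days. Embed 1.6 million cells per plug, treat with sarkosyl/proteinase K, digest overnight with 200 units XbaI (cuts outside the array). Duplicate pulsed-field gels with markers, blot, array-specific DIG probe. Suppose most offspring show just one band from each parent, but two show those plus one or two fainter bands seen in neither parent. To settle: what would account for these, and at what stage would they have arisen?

Let's start with what the pattern tells us. Both offspring retain a full-strength band from each parent, so a germline length change fits poorly, since it would replace an inherited band. Faint extras suggest a minority cell population. That could mean mosaicism arising in the person or in culture, but we have also deliberately added another person's cells to the slow starters.

Would that DNA disappear in time? We begin at one feeder per lymphoblastoid cell. With roughly one or two doublings in two days, and perhaps fewer in slow lines, feeders would still make up 20–35% of the cells if all persisted. Irradiation stops division, but does not immediately remove DNA. Even if half to three quarters are lost, we have roughly 5–20%, or about 0.5–2 μg in a plug containing 10 μg. That can give visible bands, especially from a tandem array with many probe targets.

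Would radiation destroy the fragments? A typical 30–50 Gy dose causes roughly one double-strand break per several megabases. An array of 30–100 repeats spans about 100–340 kb, so most copies stay intact. Apoptosis will degrade some, but surviving feeders will yield sharp XbaI bands. An unrelated donor supplies two alleles, appearing as one or two extra bands depending on comigration.

We should also consider partial digestion, but 200 units overnight is a large excess, and incomplete cutting would produce only larger fragments. Duplicate gels cannot exclude contamination already in the plugs.

Our likeliest explanation is therefore feeder-donor alleles introduced during the last two days of culture. We should check whether these two lines received feeders, run donor DNA alongside them, and STR-type the plug DNA for a second genotype. Then we should remake plugs from feeder-free cultures, where we expect the extras to vanish. Only bands persisting in a verified single-donor culture would support mitotic instability, and we would need uncultured tissue to establish that they arose in the person.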